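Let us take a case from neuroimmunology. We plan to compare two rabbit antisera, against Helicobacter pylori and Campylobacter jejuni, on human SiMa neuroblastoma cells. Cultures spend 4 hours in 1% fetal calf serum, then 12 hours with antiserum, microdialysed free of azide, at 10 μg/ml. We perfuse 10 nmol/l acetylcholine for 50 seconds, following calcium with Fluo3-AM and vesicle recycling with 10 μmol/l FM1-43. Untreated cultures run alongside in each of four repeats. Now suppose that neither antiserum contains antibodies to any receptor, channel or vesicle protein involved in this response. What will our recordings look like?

Our recordings should look essentially alike in all three groups. Whatever rise in Fluo3 fluorescence acetylcholine evokes in untreated cells, we should see with similar size and timing after either antiserum, and FM1-43 labelling of recycling vesicles should likewise agree within the scatter of our four repeats. At only 10 nmol/l acetylcholine the responses may be modest, but that applies to every culture.

The reason is that we have given the antibodies nothing to act on in the pathway from receptor activation through calcium signalling to vesicle turnover. We might still ask whether 12 hours in foreign serum could leave the cells generally unwell and weaken both signals. For that, we would need something toxic at the dose applied. Azide, the obvious metabolic poison, has been dialysed out, along with other small solutes. Our 10 μg/ml of added protein is only a few percent of the roughly 400 μg/ml supplied by 1% calf serum, and corresponds to diluting rabbit serum several hundredfold to several thousandfold, depending on whether we count IgG or total protein. That leaves too little rabbit complement for appreciable lysis, even if some antibodies bind the cell surface. Any stress from the low-serum medium is shared by our untreated cultures.

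We therefore have no good reason to expect a general loss of cell function, and both antisera should leave the calcium response and dye uptake at control levels.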